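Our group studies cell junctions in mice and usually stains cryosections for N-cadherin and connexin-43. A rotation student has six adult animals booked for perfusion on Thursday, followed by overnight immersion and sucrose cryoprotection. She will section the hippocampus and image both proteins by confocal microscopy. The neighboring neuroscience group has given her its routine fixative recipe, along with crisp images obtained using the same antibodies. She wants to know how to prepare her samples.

Staining depends on which epitopes remain accessible after fixation, and a fixative's effect on them differs between tissues. In mouse heart, the acetic acid in borrowed glyoxal recipes can cut junction contrast severalfold, so heart work starts with plain 3% glyoxal in PBS. These samples are brain, where acidified recipes work well. Follow the neighbors' protocol as usual.

1. Prepare their fixative as written, keeping any acetic acid or ethanol. It already suits this tissue and these antibodies.
2. Record the pH and preparation date, so that later batches can be matched.
3. Perfuse with PBS and then fixative, and immerse overnight at 4°C. Clearing the blood reduces background, and equal timing keeps animals comparable.
4. Wash, cryoprotect in sucrose, freeze and section. Sucrose limits ice damage.
5. Stain at the established dilutions, including a section without primary antibody to reveal nonspecific signal.
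6. Compare the first images with the neighbors' examples to confirm that the protocol has transferred. If they agree, process the remaining sections the same way.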